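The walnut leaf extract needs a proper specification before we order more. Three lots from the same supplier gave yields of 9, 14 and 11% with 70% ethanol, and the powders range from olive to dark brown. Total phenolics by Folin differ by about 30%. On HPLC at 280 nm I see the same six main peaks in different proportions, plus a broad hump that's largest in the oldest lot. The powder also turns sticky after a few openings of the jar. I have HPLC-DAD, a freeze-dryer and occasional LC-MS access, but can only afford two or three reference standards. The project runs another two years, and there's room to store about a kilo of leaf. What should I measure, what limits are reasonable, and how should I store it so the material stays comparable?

Buy one kilo of a single leaf lot, mix it thoroughly and write the specification around that. At your yields it gives 90 to 140 g of extract, so check that covers two years. The darkening and hump suggest oxidised, polymerised phenolics, and the stickiness is moisture uptake.

I'd buy chlorogenic acid, hyperoside and quercitrin as standards, after checking your six peaks by LC-MS. Skip juglone unless it matters to your activity, as it is unstable. Reasonable starting limits, to revise after three batches, are:

- Leaf moisture should be below 10% and extract moisture below 5%.
- Yield should be within 15% of your reference batch, with extraction conditions fixed.
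- Folin phenolics should be within 10% on a dry basis.
- Markers should be within 15% and the six relative peak areas within 20%. Add 330 and 355 nm for hydroxycinnamates and flavonols.
- The hump's share of total area at 280 nm should stay within 1.2 times the reference.

Store the leaf vacuum-sealed in portions, dark and ideally frozen. Extract a large batch, remove ethanol below 40°C, freeze-dry, and keep single-use amber vials with desiccant at -20°C. Let vials warm before opening to prevent condensation.

Keep reference vials at -80°C if possible, and compare by HPLC and your bioassay every six months.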